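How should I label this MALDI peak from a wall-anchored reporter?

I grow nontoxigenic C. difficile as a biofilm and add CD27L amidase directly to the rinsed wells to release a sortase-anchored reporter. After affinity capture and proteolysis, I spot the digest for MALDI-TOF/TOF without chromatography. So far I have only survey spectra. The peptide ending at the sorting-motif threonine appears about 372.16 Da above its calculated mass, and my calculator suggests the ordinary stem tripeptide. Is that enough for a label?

The detail that matters is that CD27L went onto intact cells, with their own hydrolases still present. Such digests can give stems lacking L-Ala despite the amidase name, whichever instrument reads them. A tetrapeptide trimmed this way has exactly the ordinary tripeptide's formula, so better mass accuracy cannot separate them.

For now, label the peak provisionally as D-Glu first, meso-diaminopimelate (mDAP) second and D-Ala last, with stereochemistry inferred. Then select it for TOF/TOF fragmentation.

A trimmed stem should lose Glu (129.04 Da) while keeping Ala, leaving y ions shifted by 243.12 Da. Loss of 89.05 Da supports a C-terminal alanine. A stem starting with L-Ala should lose 71.04 and 200.08 Da instead. Insist on several agreeing ions that neither the reporter's residues nor co-isolated peptides explain.

Check your survey spectra for trimmed relatives too. The alanine-free stem adds 301.13 Da, the Gly-ended form adds 358.15 Da and a dimer adds 673.29 Da.

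The evidence for trimming is still slim, and the responsible enzyme is unknown. Trying CD27L on purified, enzyme-free walls would test its role.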